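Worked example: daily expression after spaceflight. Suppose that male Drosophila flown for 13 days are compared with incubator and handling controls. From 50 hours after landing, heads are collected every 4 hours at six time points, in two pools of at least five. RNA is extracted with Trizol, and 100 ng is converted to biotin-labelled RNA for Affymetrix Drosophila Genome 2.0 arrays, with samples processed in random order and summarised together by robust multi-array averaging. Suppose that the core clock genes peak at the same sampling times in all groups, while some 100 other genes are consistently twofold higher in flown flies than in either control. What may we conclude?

My first question is whether the arrays could have produced either pattern. Their intensities are not absolute transcript counts, but I am comparing each probe set with itself across samples, so differences in probe affinity largely cancel. Random processing order guards against a batch effect tracking flight, and joint summarisation puts the arrays on one scale. An artefact would have to double the signal for particular genes repeatedly in the flown samples, against both controls. I see no likely source for that. Background and robust multi-array averaging tend to compress fold changes, and a hundred changed genes are too few to upset the normalisation. Compression also leaves the highest point of a strong rhythm in the same place, so I trust the clock peaks.

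Next I wonder how much matching peaks can tell me. With samples four hours apart over a single cycle, a shift of an hour or two could go unseen, and I cannot estimate period well. Collection also starts more than two days after landing, long enough for flies on a light cycle to re-entrain. That limits what I can say about orbit, but leaves the comparison after recovery intact.

Finally, I ask what being flown includes. The handling control accounts for whatever transport and housing conditions it reproduced, but launch, radiation, weightlessness and landing still come together. Any of them could contribute, so I would attribute the difference to the flight as a whole.

I conclude that, about 50 to 70 hours after landing, the heads of flown males show normal core clock timing at this resolution, while some 100 other transcripts are really more abundant, by about twofold. Flight therefore leaves an expression difference that is present without a detectable shift in the clock. This does not establish that the clock ran normally in orbit or that microgravity specifically caused the changes.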